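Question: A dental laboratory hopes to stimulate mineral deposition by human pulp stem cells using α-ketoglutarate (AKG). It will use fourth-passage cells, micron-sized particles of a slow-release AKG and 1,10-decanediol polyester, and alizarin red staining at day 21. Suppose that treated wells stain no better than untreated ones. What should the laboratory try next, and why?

Model answer: Half of the units in this material are there simply to link the other half together. Cells that receive a degradable chain meet those links too, and a poorly tolerated one can cancel the benefit of the cargo. Decanediol is the link here, so weak staining could lead the laboratory to discard a metabolite that works.

In pre-osteoblasts, the diol decides the direction of the response: decanediol particles inhibit differentiation, probably partly because the diol is toxic, and 1,8-octanediol particles promote it. The latter also largely avoid decanediol's aggravation of macrophage inflammation. Pulp cells may rank the diols differently, so this is a suspicion to test.

The laboratory should prepare the octanediol polyester (equimolar, 120 °C, vacuum, 36 hours) and titrate both polymers at matched particle size, beside untreated, diol-only and PLGA particle controls. Testing free diols alone is insufficient, since engulfment may concentrate exposure inside cells. If the diol is responsible, the octanediol particles should do better. The laboratory should keep whichever formulation is tolerated and lifts alkaline phosphatase and mineral above the controls, even if it hydrolyses sooner.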